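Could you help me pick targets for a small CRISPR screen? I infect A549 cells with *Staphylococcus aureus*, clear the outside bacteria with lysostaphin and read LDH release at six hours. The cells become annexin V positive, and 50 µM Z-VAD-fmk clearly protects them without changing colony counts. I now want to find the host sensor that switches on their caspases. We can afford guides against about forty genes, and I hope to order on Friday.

A library chosen today could spend your budget upstream of caspases that the killing does not need. Z-VAD-fmk also inhibits staphopain A, a secreted *S. aureus* protease that promotes epithelial death, complete with annexin V staining. Bacteria invade and initially multiply normally without it, so your counts would miss its inhibition. That inhibition is known from purified enzyme, and its importance inside cells is unsettled.

Start by ordering guides against the caspases themselves, including a combined caspase-3 and caspase-7 knockout. Check whether the knockouts resist lysis, and image whether caspase activation precedes rupture in the parental line.

Meanwhile, run drug and vehicle with wild-type, staphopain A-deficient and complemented bacteria. Subtract matched uninfected readings, then compute protection as 1 − (drug LDH / vehicle LDH). Extend sampling to ten hours or beyond, because the mutant kills late. If the drug still helps against the mutant, it has another target. If it stops helping, it could be blocking either staphopain A or downstream caspases.

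Commit to the sensor library only if removing caspases protects the cells.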